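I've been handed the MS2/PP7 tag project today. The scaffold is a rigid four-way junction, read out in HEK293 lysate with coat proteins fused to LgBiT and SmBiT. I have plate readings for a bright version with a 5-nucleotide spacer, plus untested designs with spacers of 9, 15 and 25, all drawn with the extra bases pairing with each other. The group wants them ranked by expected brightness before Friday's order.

My first instinct is to rank them by length, but new helix turns a hairpin as well as moving it. I need the angles.

The designs add 4, 10 and 20 nucleotides. At 33 degrees each, the 15-mer would come out at 330 degrees and look excellent. But that twist belongs to a base pair, and these additions make both strands. I should start from 2, 5 and 10 pairs, then fold each complete tag to confirm.

Using 33 degrees and 0.28 nm per pair, I get 66 degrees and 0.6 nm for the 9-mer, 165 degrees and 1.4 nm for the 15-mer, and 330 degrees and 2.8 nm for the 25-mer.

Phase comes first, so the 15-mer goes last, probably near background. I can't count on floppy glycine-serine linkers to save it. The 25-mer is almost realigned and should recover partly, with distance keeping it below the reference. The 9-mer is close but somewhat turned, and I can't confidently order it against the 25-mer.

The conversion is an inference from one scaffold family, and the junction will distort my angles. I'll therefore order every odd length from 5 to 29. A rebound would support phase, whereas distance alone would give a steady decline. I'll check anything dark for misfolding.

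I'll also order both hairpin arrangements, since swapping them can switch the signal off. Stem and linker adjustments can wait because I expect little from them. If we later add a fluorescent protein to the fusions, I'll rescreen neighboring spacers.

For the plate, I'll keep low-affinity SmBiT and divide every reading by reporter without RNA. Single hairpins and a binding-defective mutant should stay dark, and a flexible tag will show what rigidity buys us. I'll titrate first and compare matched amounts, because too much RNA would strand the halves on different molecules.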